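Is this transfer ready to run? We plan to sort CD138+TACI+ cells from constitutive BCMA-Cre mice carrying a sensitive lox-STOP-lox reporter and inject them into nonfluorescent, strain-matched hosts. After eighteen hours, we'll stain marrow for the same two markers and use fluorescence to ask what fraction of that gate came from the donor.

A driver named for an adult cell type gives me pause, because Cre also preserves expression from earlier life. Yours labels the entire animal, probably because Tnfrsf17 (BCMA) switches on briefly in 4- to 8-cell embryos. Anyone predicting specificity from adult data, without following the gene through cleavage and past implantation, would badly overcount plasma cells.

That mistake requires color to determine cell type, however. Your antibodies do that, both at sorting and at recovery. Color only tells you which mouse a cell came from, and your hosts have no reporter to activate. Labeling in the donor's other tissues cannot change that assignment. Go ahead, and report fluorescent cells as a fraction of the CD138+TACI+ gate.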